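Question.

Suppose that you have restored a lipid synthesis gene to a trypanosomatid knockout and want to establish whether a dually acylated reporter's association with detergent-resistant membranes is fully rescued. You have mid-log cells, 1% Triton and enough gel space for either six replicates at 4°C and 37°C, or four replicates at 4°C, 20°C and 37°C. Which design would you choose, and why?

Model answer. A claim of full rescue rests on finding no difference, so the test must be able to distinguish partial function from complete function. Readouts that level off early cannot do this. A poorly colonising Borrelia mutant, for example, can match its parent in immunodeficient mice, probably because burdens near a ceiling, although it falls far behind at a lower dose.

Extraction at 4°C is similarly forgiving, since weakly associated reporter can still pellet. At 37°C, even wild-type association gives way. A partly rescued strain could match wild type at both temperatures and be certified as fully restored. Extra replicates would only measure those limits more precisely.

I would choose the second design, because an intermediate temperature can release weakly held reporter while leaving normally held reporter insoluble. Treating 20°C as provisional, I would first confirm that wild-type reporter is just beginning to dissolve there, and adjust if necessary. I would then extract wild type, knockout and restored cells for ten minutes in a controlled block and compare pellet/soluble ratios. A lower ratio in restored cells than in wild type would indicate incomplete rescue.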